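Recording current from frog egg cells is meant to reveal whether an unfamiliar light-sensitive protein pumps ions. I read that a tag fused directly to its C terminus can erase the current, possibly by hindering the pump or its delivery to the surface. A working pump gets scored as dead.

Tagged spindle motors in fission yeast are subtler. They support normal growth and spore counts, yet the chromosome-separating machinery goes wrong in the first meiotic division, which possibly tolerates less loss of motor activity.

My takeaway is that labels can cost function, sometimes only under demanding conditions.

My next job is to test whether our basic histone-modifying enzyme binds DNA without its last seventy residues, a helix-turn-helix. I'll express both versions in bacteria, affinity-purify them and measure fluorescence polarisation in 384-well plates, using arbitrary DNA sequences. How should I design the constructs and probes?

Affinity purification means a label, and deletion supplies the demanding condition. Full-length enzyme could cope, like the growing yeast, while the truncation goes quiet like the pump, probably because the tag blocks a fallback DNA contact. I'd wrongly call those seventy residues essential.

Matching tags therefore won't guarantee matching effects. I'll use a cleavable tag and remove it, along with protease and uncut protein. Failing that, I'll tag both versions at each end in turn. Probe length can also flip this comparison, so I'll use GC-matched 20, 40 and 60 bp duplexes at about 1 nM, compare dissociation constants at each length, and favour untagged results wherever constructs disagree.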